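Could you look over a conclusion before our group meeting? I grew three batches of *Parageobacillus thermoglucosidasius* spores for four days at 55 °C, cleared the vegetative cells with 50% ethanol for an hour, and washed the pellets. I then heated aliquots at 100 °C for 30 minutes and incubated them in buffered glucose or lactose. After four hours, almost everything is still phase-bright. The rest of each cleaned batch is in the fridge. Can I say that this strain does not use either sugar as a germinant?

That statement would blame the strain for something your preparation probably caused. Ethanol already activates *Parageobacillus* spores, and boiling them afterwards can take a nearly complete sugar response down to 5% or less. Washing in between does not protect them.

Go back to your refrigerated stocks, make sure they have had four water washes, and assay them without the boiling step. Incubate at 55 °C with and without 100 mM glucose. Score 100–150 spores at zero and four hours, taking both grey and dark ones as germinated.

To settle the cause, grow three fresh crops and wash them in water. Divide each into untreated, ethanol-only, heat-only and ethanol-then-heat portions. If the single treatments respond and the combination fails, adopt one single treatment and retest lactose with it. This check matters because the effect is documented in only a few strains.

Plate your boiled material on rich agar too, since spores that ignore sugar may still be alive. For the meeting, describe the strain's sugar response as unresolved.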